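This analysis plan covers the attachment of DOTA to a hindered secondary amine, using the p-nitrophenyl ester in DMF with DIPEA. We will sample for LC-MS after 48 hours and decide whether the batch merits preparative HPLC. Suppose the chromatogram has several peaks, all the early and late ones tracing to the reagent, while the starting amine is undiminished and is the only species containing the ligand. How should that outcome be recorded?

A hasty verdict of failure can overlook conjugate bearing one to three extra p-nitrophenyl groups. These can appear in such couplings once the amine has been consumed, and with heat-tolerant ligands they can be cleared by 3 hours at 70 °C, probably reverting to product.

Here, however, the amine remains, and nothing appears at amine + 386.18 or at one to three steps of 121.02 above that. There is no hidden conjugate for heating to recover. We will record the coupling as failed, skip preparative HPLC and revise the coupling conditions.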